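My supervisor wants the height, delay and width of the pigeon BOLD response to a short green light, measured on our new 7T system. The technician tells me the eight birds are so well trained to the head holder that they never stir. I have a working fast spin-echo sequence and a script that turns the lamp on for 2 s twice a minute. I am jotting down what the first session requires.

Never stirring could mean napping. Closed eyes would shrink the very amplitude I am after, and I cannot count on enough wakeful trials surviving a cull. My priority is giving the birds a reason to watch.

I need permission to take water away the night before and give it back after scanning. Then I need a small well at the beak tip, with fill and drain pumps presenting about 0.2 ml for 1 s whenever the lamp is lit. The birds need not earn it, but I must see that they drink there.

Will that blur the images? It should not, because the pedestal holds the skull while only the lower jaw works. Will reward activate the brain? Yes, widely, but I can manage that better than sleep. I will keep a piezoelectric record of jaw movement and take my curve from the entopallium, using one run to find it and four to measure it.

How much the water helps is uncertain, so I will compare any fading with the jaw trace. If my supervisor needs vision alone, I will add light-only and water-only trials with an eye camera.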